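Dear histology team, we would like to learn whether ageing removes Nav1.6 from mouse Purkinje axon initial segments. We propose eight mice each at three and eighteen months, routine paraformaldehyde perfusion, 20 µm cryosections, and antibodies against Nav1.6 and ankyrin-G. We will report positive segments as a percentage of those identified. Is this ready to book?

Age-related cell death might seem the obstacle, but your percentage includes only surviving segments. We would look instead at using a single probe on crosslinked tissue, since molecules packed around a site can exclude it. Some antibodies miss the closed HIV envelope assembly, probably because adjacent subunits block them.

Paraformaldehyde probably hides Nav1.6 too. Should old tissue be affected more, you would see a spurious decline. For ageing this is only a suspicion, but an apparent mutant deficit can be erased by glyoxal plus a better antibody, so any decrease would need restaining.

Please amend the booking to perfusion and overnight postfixation in 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Swap ankyrin-G, which fills the granule layer, for Kv1.2, which marks the pinceau around each segment. We will first check that both ages have pinceaux and that your antibody labels nearly all young segments.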